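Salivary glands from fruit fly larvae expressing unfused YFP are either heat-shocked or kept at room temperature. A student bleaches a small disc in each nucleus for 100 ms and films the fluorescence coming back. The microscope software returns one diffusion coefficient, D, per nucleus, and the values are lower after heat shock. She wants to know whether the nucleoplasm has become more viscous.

**Why might D fall without a viscosity change?** A few percent of the YFP may have become slow. Those molecules bleach deeply and drag down a one-component estimate.

**What should she fit first?** She should fit one component per condition, simulating the full 100 ms bleach and the wait before imaging. Laboratories differ on whether slow pools exist, so she must examine her averaged early residuals.

**When is a second component justified?** It must remove a mismatch that repeats across experiments. She then compares fast D and slow fraction individually. Only a reduced fast D supports general slowing.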